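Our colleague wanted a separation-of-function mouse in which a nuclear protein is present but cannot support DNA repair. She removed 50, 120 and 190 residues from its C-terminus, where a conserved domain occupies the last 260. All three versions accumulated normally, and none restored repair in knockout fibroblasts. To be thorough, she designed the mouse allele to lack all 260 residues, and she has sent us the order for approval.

The mouse allele removes the whole domain, whereas every tested construct left at least 70 residues of it. Such leftovers can disable an otherwise working protein despite normal accumulation, so the longer deletion might regain repair activity and defeat the purpose of the mouse.

Hold the order. Test that exact truncation and two nearby endpoints in the fibroblasts, alongside wild-type and empty-vector controls, with an assay sensitive to weak repair. The likelihood of recovery is unknown. Approve the allele if it accumulates and stays inactive, and redesign it if repair reproducibly returns.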